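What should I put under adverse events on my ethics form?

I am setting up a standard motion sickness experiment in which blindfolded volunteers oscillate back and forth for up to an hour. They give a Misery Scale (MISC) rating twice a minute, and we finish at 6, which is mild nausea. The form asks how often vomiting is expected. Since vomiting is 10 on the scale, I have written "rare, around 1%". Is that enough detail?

That figure is probably several times too low. The four steps from 6 to 10 are not a measure of time, and people can cross them between two ratings, even after a long plateau. Over several sessions, expect something like a quarter of volunteers to retch or vomit despite your rule.

Decide first whether that is acceptable.

If it is, list vomiting as expected. For single sessions, multiply your head count by 0.06 and by 0.25, and base consent and cleaning on the larger answer. Most people will reach 6 within an hour of strong oscillation.

If it is not, stop at the first rating of 5 or higher, or at 4 if prevention matters more than data. Neither cutoff has been validated, so promise no guarantee.

Either way, have people announce changes at once, and never prolong a ride because scores look stable.

The evidence is sparse and mostly concerns susceptible young men, so pilot your rule and record what happens after stopping. Even zero events among n people leaves a possible risk of about 3/n.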